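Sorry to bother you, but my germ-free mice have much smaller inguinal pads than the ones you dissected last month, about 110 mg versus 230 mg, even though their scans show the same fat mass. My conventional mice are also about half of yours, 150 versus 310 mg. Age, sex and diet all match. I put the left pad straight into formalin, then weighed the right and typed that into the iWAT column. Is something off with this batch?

No bother, and the batch is probably fine. Both groups are almost exactly half of mine and the scans agree, so the likeliest explanation is that you recorded one pad and my figures are for both. Doubling yours gives 220 and 300 mg, against 230 and 310.

1. Check last month's dissection sheet or protocol to confirm that my weights were for the pair.
2. If so, keep your raw values labelled "right iWAT" and put the doubled estimates in a separate column. Don't weigh the fixed pads, since formalin changes their weight.
3. If mine were single pads too, let's dissect the next mouse together and compare boundaries, as the dorsal end is easy to leave behind.

Either way, add "one side" or "both sides" to the column heading.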